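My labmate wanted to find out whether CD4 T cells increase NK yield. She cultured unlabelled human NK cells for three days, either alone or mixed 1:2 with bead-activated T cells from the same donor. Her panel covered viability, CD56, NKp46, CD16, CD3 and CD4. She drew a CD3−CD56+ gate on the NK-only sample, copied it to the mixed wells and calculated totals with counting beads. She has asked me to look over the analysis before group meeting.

The copied gate needs changing. NK cells can collect CD3 from activated T cells they touch, and may look CD4-dim too. Anything from a few percent to over a third may fall outside her gate, only in the mixed wells, which could hide a real gain.

She can reanalyse the existing files. Within tight live singlets, she should take CD56+ cells expressing either NKp46 or CD16, because CD56 alone admits some activated T cells. She should then plot CD3 against CD4, retain negative and dim events, and reject those as bright as the T cells in the same well. Events bright for both lineages are likely conjugates. This inclusive gate should supply the counts in every condition, with 1 − (strict count/inclusive count) reported per donor to show what the original gate lost.

The evidence for transfer is limited, and this dye-free gate needs checking in her system. Next time she should label the NK cells with CFSE before mixing and see whether the dye and marker gates agree.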